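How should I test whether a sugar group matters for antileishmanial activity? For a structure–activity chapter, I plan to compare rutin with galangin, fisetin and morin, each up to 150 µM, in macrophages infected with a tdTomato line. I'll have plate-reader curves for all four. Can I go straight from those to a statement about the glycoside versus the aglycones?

No, because you could mistake an assay artifact for a structural trend. Rutin adds no detectable background, whereas your three aglycones raise it at tens of micromolar, masking their dose responses. Extra washes or blank correction can't be relied on to repair that.

Compare all four by microscopy. After Diff-Quik staining, score 200–500 macrophages per culture and multiply percent infected by amastigotes per infected cell. Convert this index to inhibition, 100 × (1 − treated/control), and fit IC50s by nonlinear regression. Keep fluorescence only at doses proven interference-free, and base the chapter on the counts.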